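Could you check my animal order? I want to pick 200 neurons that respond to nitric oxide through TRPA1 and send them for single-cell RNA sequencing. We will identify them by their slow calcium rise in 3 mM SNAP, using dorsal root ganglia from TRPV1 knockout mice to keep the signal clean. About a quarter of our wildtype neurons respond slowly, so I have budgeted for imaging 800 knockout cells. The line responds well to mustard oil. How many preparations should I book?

Hold the order until you have piloted SNAP in the knockout, recording response sizes as well as counts. Collecting k responders at rate p takes about k/p cells. Losing TRPV1 can push slow TRPA1 responses down to around one cell in a hundred, turning your 800 into 20,000. That is also roughly the background rate, so you might sequence mostly false positives. A strong mustard oil stimulus can miss this deficit.

The warning has a narrow evidence base, and findings vary among labs. Other weak agonists, including lidocaine, still recruit many knockout neurons, which is why your pilot should decide.

Include wildtype cells given 1 µM BCTC three minutes before SNAP. This blocks TRPV1 but should retain most slow responders, making it your likeliest source. Verify that 100 µM AP-18 removes them.

If knockouts are silent, compare untreated cells with cells given 100 µM forskolin and 50 µM m-3M3FBS for ten minutes. Sensitized double knockouts should stay at background yet respond to ATP. Rescue would point to weakened TRPA1, although the treatment may alter transcription.

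Finally, divide 200/p by your usable cells per preparation, allowing for picking losses.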